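Anyone who traps a cell in its own tiny container would expect the antibody collected there to be that cell's work. But the containers, called nanovials, are open, and antibody floats between them during loading. Cells that make none can end up credited with their neighbours' output.

Cell sorting has a similar trap. The protein CD3 normally identifies T cells, but natural killer cells acquire it by touching them in culture, and are then discarded as the wrong type. Each marker stays readable after losing its connection to the source.

The issue can reach even a laboratory's timetable.

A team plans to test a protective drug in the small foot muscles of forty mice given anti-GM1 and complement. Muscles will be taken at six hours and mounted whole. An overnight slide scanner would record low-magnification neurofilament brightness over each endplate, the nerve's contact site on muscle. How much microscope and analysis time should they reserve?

That depends on whether the marker still guarantees its source, for one that outlasts it will overcount. Neurofilament, the nerve's internal scaffolding, takes the place of antibody or CD3, with an undamaged nerve ending as the presumed owner. In the diaphragm, this injury can leave it fragmented but still staining at six hours. Foot muscles may behave likewise, letting a quick scan hide both damage and protection. The pieces stay put, so preventing transfer is no remedy.

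The team should first examine injured and healthy foot muscle closely. If fragments remain, they should reserve time for confocal stacks and blind scoring of at least 100 endplates per mouse, 4,000 altogether. Their main result should be the percentage of endings with normal, continuous branches, counting broken ones as injured.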